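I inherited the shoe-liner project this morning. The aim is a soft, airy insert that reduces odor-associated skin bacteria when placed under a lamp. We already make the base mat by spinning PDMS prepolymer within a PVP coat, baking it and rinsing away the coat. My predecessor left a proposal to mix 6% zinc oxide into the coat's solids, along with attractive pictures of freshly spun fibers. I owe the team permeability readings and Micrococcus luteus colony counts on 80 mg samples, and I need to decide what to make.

What bothers me is that the oxide would meet the PDMS while it is still liquid. That can give me a virtually airtight sheet after baking and rinsing. The pictures cannot settle this, because the coat was still propping everything up. Nor does the low dose comfort me, since a mat can close with just a percent or so remaining. Poor crosslinking might explain it, though that is unconfirmed.

So I will build the network first. I will spin with unloaded PVP onto 100 °C mesh, bake for 24 hours at that temperature and rinse with ethanol three times.

Only then will I add ZnO. Offering 12% of 80 mg takes 9.6 mg, and dividing by 0.3 mg/mL gives 32 mL of isopropanol. I will soak the supported mat in that under 365 nm light at 5 mW/cm² for two hours, then rinse and dry it.

Permeability and fresh micrographs come before plating, because a sealed liner could still kill bacteria. I need several plain mats, as their airflow varies, and a lamp-exposed blank to learn whether ZnO helps against this organism.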